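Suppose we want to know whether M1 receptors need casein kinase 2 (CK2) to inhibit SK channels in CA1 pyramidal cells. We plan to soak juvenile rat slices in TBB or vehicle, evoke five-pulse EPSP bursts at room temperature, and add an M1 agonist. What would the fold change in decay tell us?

Each ratio arises as R = (decay in TBB plus agonist)/(decay in TBB). TBB itself enlarges the denominator, even with SK blocked, and normalization conceals this. R can approach 1 while the agonist still roughly halves somatic SK current. Therefore R = 1 cannot establish CK2 dependence.

Because findings vary among labs, first compare the raw denominator with vehicle. Then isolate the channel using voltage-clamp tail currents:

F = (agonist tail − apamin tail)/(baseline tail − apamin tail).

F describes only the soma. Judge CK2's role there by whether inhibition moves F from its vehicle value toward 1.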